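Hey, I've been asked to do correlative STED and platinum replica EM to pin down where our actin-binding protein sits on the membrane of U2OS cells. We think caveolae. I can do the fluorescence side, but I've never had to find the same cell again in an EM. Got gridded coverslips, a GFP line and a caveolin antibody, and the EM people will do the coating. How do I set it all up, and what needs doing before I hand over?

I'd unroof the cells, since replicas only show exposed surfaces, then stain, image and hand them over wet. Do a practice run with the EM team first.

- Grow cells sparsely, grid side up, on STED-compatible #1.5 coverslips.
- Unroof with a brief sonication pulse or syringe squirt in cytoskeleton-stabilizing buffer, and immediately fix in 2 to 4% formaldehyde for 20 minutes. Skip detergent, which damages membranes.
- Block in 3% BSA, then label with an anti-GFP nanobody carrying STAR RED or Atto647N, and caveolin with Alexa594. Add green phalloidin to find sheets.
- Image in buffer without mounting. For 10 to 15 sheets, record STED images, grid squares, and 10x and 20x maps showing both fluorescence and the grid.
- Mark the region underneath with a diamond scribe, clean off the oil, and postfix in 2% glutaraldehyde for at least 20 minutes. Never let it dry.

Hand over the maps too, and agree who does the tannic acid, uranyl acetate and critical point drying. Ask whether the grid will show in the replica, and choose neighboring sheets, as some will land on EM grid bars.

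Find cells by their outlines, remembering that images may be mirrored. Align in BigWarp using sheet edges or gold fiducials, keeping caveolin as an independent check. Score your protein at the clathrin lattices in the replica too, since they often adjoin caveolae and signal on their rims can look caveolar in STED. If relocation keeps failing, anti-GFP immunogold avoids it altogether.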